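Does a chemically damaging step necessarily silence a signal?

Ubiquitin's bond to cysteine in another protein is easily broken. Even so, given abundant material and no reducing agent, enough linked remnant outlasts boiling and digestion for a mass spectrometer to identify the site.

Formaldehyde reacts with amino groups in some bacterial capsules, threatening the sites that antibodies recognise. Even so, polyclonal staining can survive, and may improve, probably because loose capsule is secured.

The mechanisms differ, but in each case the feature being detected is tougher than assumed.

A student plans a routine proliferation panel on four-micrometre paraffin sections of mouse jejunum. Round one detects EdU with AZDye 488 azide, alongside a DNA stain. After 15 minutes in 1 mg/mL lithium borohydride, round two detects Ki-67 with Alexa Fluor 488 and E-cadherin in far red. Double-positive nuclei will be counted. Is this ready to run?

Notice the untested assumption that treatment leaves nothing to detect. A durable label would break it.

| Case | Treatment | Survivor | Consequence |
|---|---|---|---|
| Ubiquitin | Boiling, digestion | Linked remnant | Usable signal |
| Capsule | Fixation | Antibody sites | Usable signal |
| Jejunum | Borohydride | Clicked dye | False Ki-67 |

Only in the last row is survival harmful, driving apparent co-expression towards 100%.

The plan needs revision. For unknown reasons, EdU clicked with AZDye 488 keeps its brightness even after a second treatment, although similar dyes on antibodies lose theirs. Either move Ki-67 to a free, spectrally separate channel, or image it first, bleach, verify that it has cleared, and then click. Prior borohydride leaves the reaction working. In both versions, the green channel belongs to EdU once the click is done.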